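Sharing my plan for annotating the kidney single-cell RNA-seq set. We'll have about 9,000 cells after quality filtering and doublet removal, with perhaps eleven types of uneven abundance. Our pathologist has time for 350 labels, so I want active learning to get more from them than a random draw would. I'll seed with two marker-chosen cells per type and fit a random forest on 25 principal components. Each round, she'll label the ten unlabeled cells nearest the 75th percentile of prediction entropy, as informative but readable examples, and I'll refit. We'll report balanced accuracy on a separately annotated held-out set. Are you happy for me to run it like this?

I would normally expect active learning to beat a random draw on unevenly abundant cell types. Marker seeding gives each known type a foothold, a random forest on 25 components is reasonable, and separate annotation protects the evaluation. Two seeds per type will make the early probabilities crude, but about 33 rounds of refitting should ease that.

If this nevertheless did no better than random, I would look first at the 75th percentile rule. With 9,000 cells, it passes over roughly 2,250 more uncertain cells every round. Many kidney types separate well, so once the forest has learned the main clusters, the cells it gets wrong will probably make up much less than a quarter of the pool. The 75th percentile would then sit among cells it already classifies correctly, often from abundant types such as proximal tubule. A poorly learned type with 90 cells could lie entirely above that point and never be queried. Refitting would not reliably rescue it, because labels keep going elsewhere, and balanced accuracy weights that type as heavily as the largest.

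The argument for staying below the top is that the most uncertain cells may be doublets or debris. You will already have filtered for both, so although some will remain, I expect much of that tail to be rare types and real boundaries between related tubular segments. Entropy also measures the forest's uncertainty, which need not match what a pathologist finds hard to read. Avoiding the whole top quarter seems too high a price for readability.

So I would change the selection rule before running it. I am fairly confident that it wastes labels, though less sure that it would actually lose to random sampling. Have her label the ten highest-entropy cells each round, and let her skip any unreadable cell in favour of the next. The rest of the plan can stay.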